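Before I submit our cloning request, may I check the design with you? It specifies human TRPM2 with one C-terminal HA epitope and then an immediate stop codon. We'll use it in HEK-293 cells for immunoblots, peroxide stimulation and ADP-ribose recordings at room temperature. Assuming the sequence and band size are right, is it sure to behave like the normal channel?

Expect it to work well, but full wild-type behavior isn't guaranteed. Your design largely restores the peroxide response that triple HA nearly abolishes, and it gives robust ADP-ribose currents. Band size cannot confirm that, since even the poorly responding triple-HA protein runs correctly and reaches the surface.

Submit the request and add an untagged construct. Transfect both alongside mock cells, compare Fura-2 responses to 10 mM H2O2, and compare current densities with pipette calcium and ADP-ribose held equal. Use those two comparisons to approve the tagged channel.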